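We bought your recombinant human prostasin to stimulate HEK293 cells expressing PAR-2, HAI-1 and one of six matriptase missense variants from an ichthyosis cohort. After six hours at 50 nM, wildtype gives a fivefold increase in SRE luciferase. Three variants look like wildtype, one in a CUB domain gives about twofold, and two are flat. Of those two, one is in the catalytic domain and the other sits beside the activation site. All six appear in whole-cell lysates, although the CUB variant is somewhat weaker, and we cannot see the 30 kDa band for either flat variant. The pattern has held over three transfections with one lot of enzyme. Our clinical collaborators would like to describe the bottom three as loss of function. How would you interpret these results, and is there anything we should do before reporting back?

The two flat variants do not respond to soluble prostasin, but I would not yet call all three loss of function. The activation-site neighbor could be a false negative and needs retesting first. Uncleavable R614Q matriptase stays flat with soluble prostasin yet signals about as well as wildtype when prostasin is coexpressed, probably because the weakly active zymogen needs its partner in the same membrane.

The catalytic variant is the strongest candidate. The 30 kDa band is the protease domain released by activation cleavage, so its absence could reflect failed autoactivation, misfolding or poor surface delivery. The activation-site neighbor probably resists cleavage, but could still function in skin. Mice with R614Q matriptase are nearly normal, whereas nulls die after birth. The CUB variant may be partially impaired, or simply less abundant.

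Before reporting, repeat the reporter assay with full-length prostasin plasmid (100 ng per well of a 24-well plate) in place of the protein, keeping HAI-1 constant. Include wildtype, R614Q, catalytically dead S805A and no-matriptase controls, and run everything with empty vector, active prostasin and inactive S238A prostasin. A flat variant is only convincing if R614Q signals. Measure prostasin activation too, since supplying active enzyme bypasses that job. If the results are ambiguous, test barrier rescue in matriptase-null keratinocytes.

I would also run surface biotinylation and titrate wildtype DNA down to match the CUB variant's surface level. If matched wildtype also gives twofold, abundance explains the deficit. Repeat the blot on reduced, boiled samples of lysate and concentrated medium, since activated matriptase is shed, and check that the substitutions spare your antibody's epitope.

For now, you could write: "Two variants showed no detectable activation cleavage or PAR-2 response to soluble prostasin in HEK293 cells, an assay that can miss activity of uncleaved matriptase. A third showed reduced signaling with lower protein abundance. Their effects on epidermal function remain to be established."

Ask your collaborators to weigh this alongside segregation, population frequency and the second allele, since ST14 ichthyosis is recessive. The three normal-looking variants are not cleared either. A cDNA assay misses splicing defects, and 50 nM prostasin could mask mild impairment, so try a series from about 0.5 to 50 nM.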